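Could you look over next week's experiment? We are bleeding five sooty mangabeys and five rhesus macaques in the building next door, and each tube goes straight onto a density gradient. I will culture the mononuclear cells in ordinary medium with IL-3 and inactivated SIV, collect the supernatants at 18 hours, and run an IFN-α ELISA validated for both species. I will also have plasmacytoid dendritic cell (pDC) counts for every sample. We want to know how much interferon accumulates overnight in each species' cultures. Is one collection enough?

Yes, one collection at 18 hours answers your question.

Timing causes trouble in this species comparison when responders are counted by intracellular staining. Mangabey cells make IFN-α early and stop sooner than macaque cells, so a secretion inhibitor added late finds little left to trap. You are assaying the supernatant, which is where that early interferon ends up. It contributes to your reading even if the cells have since gone quiet. Leave brefeldin A out, because it would hold back the protein you want to collect.

1. Process each tube on arrival, as planned, and keep the interval from bleed to stimulation similar for all animals.
2. Resuspend at 4 million cells/mL, use equal volumes in all wells, and give the cells 30 minutes with 1 ng/mL IL-3.
3. Add inactivated SIV at 3 µg/mL. For each animal, include an unstimulated well, a microvesicle well to reveal responses to nonviral material, and a 10 µM CL097 well to confirm that the cells can respond.
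4. Incubate for 18 hours without changing the medium. Spin down the cells and collect the supernatant, freezing it in aliquots if the ELISA must wait.
5. Assay duplicates alongside a standard curve. Dilute any sample above the curve's range and multiply its reading by the dilution factor.
6. Report each animal's concentration beside its controls, and compare the species with animals as the replicates. If pDC numbers differ, also multiply concentration by culture volume and divide by the number of pDCs plated. Treat that value as approximate, since other cells can contribute.

Describe the result as IFN-α accumulated by 18 hours. It will not reveal how many cells responded or for how long, but your question requires neither, so go ahead with the design you have.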